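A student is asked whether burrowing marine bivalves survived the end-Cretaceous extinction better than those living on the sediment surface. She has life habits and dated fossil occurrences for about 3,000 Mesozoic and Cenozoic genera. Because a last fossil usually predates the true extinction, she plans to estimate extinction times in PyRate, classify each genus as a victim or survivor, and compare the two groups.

Estimate the times by Gibbs sampling without Gamma heterogeneity (-mG), and compare ten age-randomised replicates before classifying any genus.

Question 1. Why could adding -mG undermine the survival comparison?

Answer. On large datasets, Gibbs chains with -mG can each look stable while reaching very different preservation rates. Lower preservation rates allow extinction to fall further beyond the last fossil, so the list of survivors could depend on which falsely converged run she used.

Question 2. How does she establish that the computation is sound?

Answer. She overlays the replicates' preservation rates by bin, and follows up large differences with independent chains on identical ages. She also runs both Gibbs and Metropolis-Hastings on a subset. Without -mG, their rates and times should be almost indistinguishable.

Question 3. Does that agreement settle the biological question?

Answer. It does not, because burrowers and surface dwellers may fossilise differently, which this model ignores. She should state that limitation and test her conclusion on smaller subsets using Metropolis-Hastings with -mG.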